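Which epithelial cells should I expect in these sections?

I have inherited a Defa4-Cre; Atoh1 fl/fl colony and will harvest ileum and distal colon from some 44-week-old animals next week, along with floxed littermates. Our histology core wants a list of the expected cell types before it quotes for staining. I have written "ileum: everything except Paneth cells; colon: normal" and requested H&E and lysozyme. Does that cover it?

Your colon prediction is reasonable, but at 44 weeks you should expect an ileum made up mostly of enterocytes.

Your list assumes that a Paneth driver gives a Paneth-only phenotype for life. This cross is used that way at 6–10 weeks, but older animals lose secretory cells broadly in the small intestine. One untested explanation is that occasional stem cells acquire the deletion and found permanently mutant crypts, which accumulate.

1. Write down the nominal target, which is Paneth cells, and then every lineage that needs Atoh1, which adds goblet and enteroendocrine cells. The longer list is what you could lose wherever the driver is active.
2. Tell the core to expect all three to be scarce or absent in the ileum. The colon should keep its colonocytes and its goblet, enteroendocrine, and tuft cells, with no Paneth cells, as usual.
3. Leave ileal tuft cells as an open question, since they can form there without Atoh1.
4. Order MUC2, chromogranin A, and DCLK1 as well as lysozyme. Mount colon from the same mouse on each slide to show that the first three stains worked.
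5. Count positive cells per crypt-villus unit against the littermates. Add young mutants with their own age-matched controls, and intermediate ages if you want to locate the change.
6. Assign experiments according to those counts. Old animals can help separate small intestinal from colonic secretory functions. For Paneth questions, use validated young animals and corroborate with Cre-activated diphtheria toxin A ablation, which kills recombined cells and so should leave no mutant clones.

The evidence for this progression is qualitative and limited to a TNF-overexpressing background, and the onset is unknown. Check how complete the loss is in your colony, especially if it has no inflammation, and do not carry the timetable over to other drivers, genes, or brief inducible deletions.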